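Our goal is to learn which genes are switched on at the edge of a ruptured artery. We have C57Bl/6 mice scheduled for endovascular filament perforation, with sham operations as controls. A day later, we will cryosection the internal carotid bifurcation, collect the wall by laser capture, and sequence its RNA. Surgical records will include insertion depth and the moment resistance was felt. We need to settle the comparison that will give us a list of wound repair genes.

Collect the entire intracranial internal carotid, from flush with the carotid canal to the first portions of the middle and anterior cerebral arteries, and capture RNA only beside a visible breach.

The reason lies in how the wound forms. To follow a bend, the filament must turn by 180° minus the vessel's angle. Just inside the C57Bl/6 skull, that turn is roughly 50–60°. Stiff nylon probably goes straight, which would explain why tears usually appear proximal to the bifurcation. Felt resistance may simply be this bend.

Bifurcation samples would therefore mostly contain unpunctured wall bathed in blood, and your gene list would describe blood exposure more than repair.

Section from the proximal end, confirm intact vessel on both sides of the breach, and compare its margins with the same level in shams. Check the skull base stump when the breach is missing or incomplete.

Supporting evidence is sparse, and sites vary between mice and probably with strain or filament size. First trace filaments left in place in freshly euthanized pilot animals.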